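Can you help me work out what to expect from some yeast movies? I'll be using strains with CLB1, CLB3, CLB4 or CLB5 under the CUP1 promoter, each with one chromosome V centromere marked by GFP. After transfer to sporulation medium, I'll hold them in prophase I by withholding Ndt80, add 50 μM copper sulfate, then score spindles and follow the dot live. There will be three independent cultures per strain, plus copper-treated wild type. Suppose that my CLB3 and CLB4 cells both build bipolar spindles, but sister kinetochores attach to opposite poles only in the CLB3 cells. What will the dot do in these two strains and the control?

Let's start with what the dot contains. After premeiotic replication, it is two sister centromeres held together by cohesin. The homologue is unmarked, so seeing two dots means that the sisters have moved apart.

Could cohesion hide the attachment difference? Without Ndt80, we expect no normal anaphase and no wholesale cohesin cleavage. But sisters pulled towards opposite poles can stretch the chromatin around their centromeres while remaining joined farther out. Separations of roughly half a micron to a micron are resolvable, so a marker close to the centromere should report this, even if we miss the briefest events.

Next, we ask whether our comparison isolates attachment. Wild type shares the copper and the arrest, but it has no bipolar spindle, so its single dot could simply reflect the absence of pulling. The CLB4 strain closes that gap because it has a spindle without opposing forces on the sisters. Any background of apparent doublets from motion or spontaneous separation should be small and similar between those two strains, and is unlikely to mimic repeated splitting along the spindle axis.

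In CLB3 cells, then, we expect the dot to split transiently into two closely spaced dots along the spindle and rejoin, often repeatedly, without lasting segregation. Only cells in which the marked sisters are bioriented will show this. In CLB4 cells, we expect one dot that may move along the spindle but rarely splits. In copper-treated wild type, we expect one mobile dot and no bipolar spindle.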